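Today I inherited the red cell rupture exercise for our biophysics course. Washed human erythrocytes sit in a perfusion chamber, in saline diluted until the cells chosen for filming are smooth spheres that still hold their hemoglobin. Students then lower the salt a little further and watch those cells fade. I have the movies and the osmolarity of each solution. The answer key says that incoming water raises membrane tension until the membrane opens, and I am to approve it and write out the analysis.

My first question is whether more volume must mean more tension here. It need not in a folded cell such as a neutrophil, where mild swelling can apparently draw out stored membrane with no lasting rise. Labs have had mixed results on that, so with leukocytes I would check by pulling tethers before and after dilution.

These red cells, however, are already smooth spheres when filming starts. They used up the slack of their biconcave shape during preparation, and they have no folds or internal membranes to draw on. A sphere cannot gain volume without gaining area. The ordinary explanation therefore holds, and I can write the usual analysis.

First, I will have students identify each intact sphere in the opening frame and note the bath osmolarity.

Second, they will calculate the stretch caused by further swelling from A/A₀ = (V/V₀)^(2/3), taking the sphere as the starting state. A 3% volume gain needs about 2% more area. The diameter changes by only about 1%, so I will not ask them to measure that from the movies.

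Third, they will estimate the added tension as ΔT = K × ΔA/A₀, where K is the area expansion modulus. With K at a few hundred millinewtons per meter, a 2% stretch adds several millinewtons per meter. That is already approaching rupture, since these membranes tolerate only a few percent of extra area.

Fourth, they will record the solution in which each cell loses its hemoglobin contrast and plot the fraction lysed against osmolarity.

Finally, they will perfuse a second chamber with the starting solution to check that flow alone does not damage the cells.

I will approve the key as written. Water entering these spheres stretches the membrane, tension climbs steeply, and the membrane opens.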